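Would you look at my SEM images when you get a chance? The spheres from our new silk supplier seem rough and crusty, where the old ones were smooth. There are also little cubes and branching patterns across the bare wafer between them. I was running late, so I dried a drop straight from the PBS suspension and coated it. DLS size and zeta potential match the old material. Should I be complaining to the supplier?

I wouldn't complain yet. Going by your description, this is almost certainly dried PBS. Sodium chloride forms cubes, drying buffer leaves branching patterns, and the same salts crust over the spheres. The deposits on bare wafer and your matching DLS and zeta results both point to sample preparation.

Spin down about 100 µl, starting at 5,000 to 10,000 g for five minutes, and resuspend in 1 ml of ultrapure water. Wash three times, then dilute until faintly cloudy and put 2 to 5 µl on a clean wafer. Let it dry fully under a cover and apply your usual coating, typically 5 to 10 nm. If the pellet won't redisperse, dialyse a fresh aliquot against water, or collect and rinse the spheres on a track-etched polycarbonate filter.

Prepare the old spheres alongside, and dry a drop of PBS alone on a spare chip. That should reproduce the cubes and branches, while both washed samples should look smooth. If the microscope has EDS, finding sodium and chlorine in the crust on your existing stub is an even quicker check. Rinsing that stub won't rescue it now that it's coated.

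Contact the supplier only if the new spheres stay rough on a clean background while the old ones look smooth. In that case, send the paired images and ask how the lot was purified.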